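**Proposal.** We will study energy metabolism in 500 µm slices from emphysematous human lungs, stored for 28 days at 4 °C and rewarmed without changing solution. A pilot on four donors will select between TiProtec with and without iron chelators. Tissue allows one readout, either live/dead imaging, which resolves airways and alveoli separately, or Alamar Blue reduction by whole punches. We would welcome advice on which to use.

**Review.** The first option measures whether cells are physically intact, whereas the project depends on how well they work. Remaining intact is the lesser demand, so a test of it tends to exaggerate preservation. Mitochondrial diagnosis offers a reminder: one subunit of a respiratory enzyme can look normal on a blot, possibly because it is long-lived, while the enzyme's activity has fallen.

Your reassuring band would be the count of live cells. It could show a tie between formulations that differ greatly, and you might later attribute storage damage to emphysema.

In tumor-adjacent lung slices, both versions stain about 60% viable at four weeks, yet activity is around half of fresh without chelators and only a tenth with them. No such gap is apparent at two weeks. For that tissue, long storage calls for omitting deferoxamine and LK 614. I suspect that yours will agree, but diseased lung needs its own check.

Please choose Alamar Blue. Record each donor's baseline, randomize punches between formulations, and wait all 28 days. Rewarm for three hours at 37 °C, assay triplicates, and adopt whichever retains more activity.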